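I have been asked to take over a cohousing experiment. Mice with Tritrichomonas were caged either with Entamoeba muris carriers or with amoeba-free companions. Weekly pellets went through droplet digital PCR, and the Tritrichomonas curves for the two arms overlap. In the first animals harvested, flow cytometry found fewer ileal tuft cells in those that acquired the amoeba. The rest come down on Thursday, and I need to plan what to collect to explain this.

Normally I would take matching pellet counts as matching colonization and pursue immune suppression, but shedding can stay level while cecal burden drops. Digital precision cannot fix sampling the wrong place. On Thursday I will collect cecal contents, quantify Tritrichomonas there, and plot each mouse's ileal tuft transcripts against that value. One line through both arms would favor burden, while a gap at equal burden would suggest something more. I won't substitute ileal contents, which amplify erratically, or cecal succinate, which can stay high. The evidence is thin, so I'll plot pellets alongside.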